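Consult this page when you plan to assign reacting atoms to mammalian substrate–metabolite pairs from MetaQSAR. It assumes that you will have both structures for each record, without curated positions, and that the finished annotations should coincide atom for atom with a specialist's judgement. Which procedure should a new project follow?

The usual shortcut, labelling whatever RXNMapper's atom pairing shows as changed, misses exact expert agreement in about half of MetaQSAR reactions.

1. Remove records that combine reactions, because the next tool cannot detect them.
2. Run AutoSOM, which aligns the largest shared substructure and applies chemical labelling rules. Its exact agreement on MetaQSAR is above 90%.
3. If it is unavailable, use that alignment alone or LocalMapper, since each achieves about two thirds there.
4. Review reactions other than simple additions or eliminations, because errors concentrate in them, and correct their labels before filing.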